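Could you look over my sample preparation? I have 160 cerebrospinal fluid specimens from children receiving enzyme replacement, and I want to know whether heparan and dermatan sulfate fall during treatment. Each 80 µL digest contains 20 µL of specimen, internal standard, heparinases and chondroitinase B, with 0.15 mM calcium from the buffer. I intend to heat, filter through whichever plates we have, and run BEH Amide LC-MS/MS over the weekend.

Your plan needs EDTA to protect the column. Heat will stop your enzymes, but free calcium passes through the filter, and BEH Amide separation reportedly fades quickly without EDTA. Overlapping isomers could inflate Sunday's results and hide a treatment response.

When digestion ends, give every specimen, calibrator and blank 4.2 µL of 50 mM EDTA, making 2.5 mM. Any earlier, it would take calcium from the enzymes. Assuming 1.2 mM calcium in the fluid, your total is about 0.45 mM, leaving ample EDTA for magnesium.

Seal, heat for 10 minutes at 95 °C, and spin for 5 minutes at 3,400 × g. Repeat that spin to pass the supernatant through 30 kDa regenerated cellulose. Order these plates if necessary, because polyethersulfone and polypropylene ones can shed PEG-like contaminants. Mix 1:1 with acetonitrile in glass inserts.

The protection is one laboratory's unquantified observation, with calcium only the suspected cause, so watch isomer resolution in a recurring pooled control. If suppression worries you, compare signals with and without EDTA on a spare column.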